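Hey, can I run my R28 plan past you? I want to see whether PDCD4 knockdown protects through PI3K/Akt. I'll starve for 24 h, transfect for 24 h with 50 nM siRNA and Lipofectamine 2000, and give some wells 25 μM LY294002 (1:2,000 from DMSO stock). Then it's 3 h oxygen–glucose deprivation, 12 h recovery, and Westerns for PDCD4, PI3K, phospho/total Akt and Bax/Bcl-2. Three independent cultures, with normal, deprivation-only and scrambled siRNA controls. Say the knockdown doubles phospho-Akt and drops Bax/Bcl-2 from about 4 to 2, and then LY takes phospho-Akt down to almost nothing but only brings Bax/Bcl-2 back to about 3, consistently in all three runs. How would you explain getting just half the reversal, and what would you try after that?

The useful clue is that phospho-Akt almost disappears while Bax/Bcl-2 stays below the deprivation control. That makes underdosing a poor explanation, provided the block holds through deprivation and recovery. If LY washes out at a medium change, Akt could signal for a while, so keep it in each medium.

I also wondered about the DMSO, but 1:2,000 is only 0.05%. Solvent effects on survival signalling generally need several times that, and it is very unlikely to erase phospho-Akt or move your ratio by a full unit. Match the vehicle, but I wouldn't look there for the explanation.

What matters more is what LY does without the knockdown. It removes basal Akt activity as well as the extra activity you induced, and at 25 μM it also inhibits mTOR and CK2. In starved, stressed cells, it could well raise Bax/Bcl-2 by itself. If scrambled siRNA plus LY stays near 4, the knockdown's benefit has shrunk from two units to one, supporting partial mediation. If it reaches about 6, the knockdown still halves the ratio with Akt blocked, and the apparent reversal is just two opposing effects. Either way, some protection survives the block, but you can't read "half reversed" as "half mediated by Akt".

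My best explanation is that PDCD4 knockdown protects partly through PI3K/Akt and partly by another route. That makes sense because PDCD4 restrains eIF4A-dependent translation and represses survival proteins such as Bcl-xL and XIAP. Next, run scrambled and PDCD4 siRNA, each with vehicle or LY, under deprivation, and repeat the comparison with an Akt inhibitor such as MK-2206. Examine Bax and Bcl-2 separately, and add cleaved caspase-3 or a cell death assay to check that the ratio tracks survival. Then confirm the residual protection with a second siRNA, blot for Bcl-xL and XIAP, and test whether partial eIF4A inhibition removes it.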